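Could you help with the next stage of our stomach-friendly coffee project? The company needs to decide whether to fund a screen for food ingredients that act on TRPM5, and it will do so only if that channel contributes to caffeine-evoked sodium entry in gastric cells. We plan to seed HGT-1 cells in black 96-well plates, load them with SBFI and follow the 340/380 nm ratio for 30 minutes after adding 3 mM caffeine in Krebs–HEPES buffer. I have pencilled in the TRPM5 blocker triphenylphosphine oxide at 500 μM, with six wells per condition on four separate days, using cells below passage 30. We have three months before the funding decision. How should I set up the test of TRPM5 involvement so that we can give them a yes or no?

The obvious test is caffeine with and without triphenylphosphine oxide, reading a smaller sodium rise as TRPM5 involvement. That works only if the blocker changes nothing else that matters.

Solvent differences are removed by matching vehicle, and drift over 30 minutes by parallel buffer wells. Ratio measurement largely cancels differences in loading and cell number, while 3 mM caffeine adds little osmolarity. Four days should reveal a substantial effect, provided days are treated as the replicates.

Selectivity is harder to dismiss. The blocker inhibits TRPM5 half-maximally at roughly 10 to 30 μM, so at 500 μM it might also affect other channels or the upstream calcium signal. A blocker-only control could look perfectly normal, because those pathways may be silent until caffeine arrives. Lower doses would help, but even a plausible dose response would not identify the target. Removing the channel would, and three months is tight but workable for CRISPR knockout pools, which also avoid clonal differences.

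Caffeine could additionally disturb the dye's fluorescence, but that artefact should be shared by control and knockout cells, so it would not explain a difference between them.

The decision should therefore rest on TRPM5 knockout. Make pools with two independent guides alongside a non-targeting control at matched passage. Test each with buffer or caffeine, with and without blocker, on the same plate, keeping six wells and four days. Use the buffer-subtracted area under the ratio curve as the endpoint.

Two precautions protect the verdict: confirm efficient TRPM5 disruption by sequencing, and check with gramicidin that all pools report sodium comparably.

Report yes if both knockouts reduce the caffeine response by a margin agreed beforehand, and no if the confidence intervals exclude such a reduction, whatever the blocker does. A true contribution should appear as a partial loss, with little further inhibition by the blocker. A yes is plausible but uncertain, whereas confidence that this design will support the decision is fairly high.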